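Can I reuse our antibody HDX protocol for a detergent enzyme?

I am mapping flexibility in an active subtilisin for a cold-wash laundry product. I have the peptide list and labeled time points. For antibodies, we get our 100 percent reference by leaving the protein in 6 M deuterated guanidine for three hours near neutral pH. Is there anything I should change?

Best answer: A protease can digest itself even in 6 M guanidine, so your reference may lack peptides containing its cleavage sites. Changing the quench cannot undo that. Block one aliquot with an active-site inhibitor first, verify inactivity, then denature it alongside a solvent-only aliquot. Normalize vulnerable peptides to the blocked sample. Use the other for the catalytic peptide, if it survives, since a covalent inhibitor can mask it. The evidence for such losses comes from a different enzyme, so see whether blocking restores signals present in your undeuterated run.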